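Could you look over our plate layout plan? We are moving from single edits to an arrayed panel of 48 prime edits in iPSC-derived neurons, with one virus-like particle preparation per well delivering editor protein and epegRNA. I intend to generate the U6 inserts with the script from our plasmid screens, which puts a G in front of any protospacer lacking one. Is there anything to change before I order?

Change the script so every spacer stays 20 nucleotides long. Leave those starting with G alone. For the rest, order the native 20-mer and, ideally, a partner with position one replaced by G. Check that the backbone adds nothing.

Particles provide one limited pulse of guide, so an overhanging G can reduce editing severalfold and make good edits look difficult. The penalty varies and has been examined at few sites. Pilot several targets against their extended versions, using replicated, equal particle doses below saturation, before committing the whole plate.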